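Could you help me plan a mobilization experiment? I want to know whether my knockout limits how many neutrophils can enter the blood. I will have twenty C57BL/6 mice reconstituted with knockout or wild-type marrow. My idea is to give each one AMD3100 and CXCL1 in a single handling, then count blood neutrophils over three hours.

Separate the two injections by 20 minutes. Give AMD3100 first, at 5 mg/kg intraperitoneally, and follow with CXCL1 at 40 µg/kg intravenously. Given together, these drugs rapidly kill mice like yours, wild-type controls included, while mice dosed in sequence show no obvious harm. Timing may account for the difference.

Experience varies from lab to lab, so rehearse the sequence in a few chimeras, watching them throughout and applying your approved humane endpoints. If they remain well and mobilize, write the gap into your protocol and dose the rest.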